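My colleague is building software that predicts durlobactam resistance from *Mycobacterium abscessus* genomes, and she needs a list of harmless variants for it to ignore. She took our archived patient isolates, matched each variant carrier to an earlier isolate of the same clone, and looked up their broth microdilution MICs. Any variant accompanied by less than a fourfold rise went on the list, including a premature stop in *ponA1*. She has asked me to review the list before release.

These labels could teach the software to ignore high-level resistance. In laboratory strains, PonA1 loss shifts durlobactam MICs twofold at most in broth but more than sixteenfold on agar. Other resistance mutations can hide in broth too.

Mark every entry unresolved and retest the pairs, starting with the *ponA1* stop. Use 7H10 agar with doubling concentrations from 1 to 128 mg/L, include a susceptible reference, and read on day five. Divide each carrier's MIC by its predecessor's. Keep variants off the harmless list whenever that ratio reproducibly reaches four.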